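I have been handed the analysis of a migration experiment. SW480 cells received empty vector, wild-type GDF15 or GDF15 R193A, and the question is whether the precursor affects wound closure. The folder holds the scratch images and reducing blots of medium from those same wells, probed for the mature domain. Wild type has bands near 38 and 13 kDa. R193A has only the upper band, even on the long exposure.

When would I distrust this mutant? I would worry if it had been validated in one line and used in another, because proteases differ. In Caco-2, R193A still gives mature-sized protein, perhaps through an untested motif at residues 209–212. A new host would mean reviewing backup sites and checking its medium.

These blots, however, come from the very wells that were imaged, and mature protein is undetectable with the mutant. I will calculate percentage closure, compare the groups across independent replicates, and treat R193A as the precursor condition.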